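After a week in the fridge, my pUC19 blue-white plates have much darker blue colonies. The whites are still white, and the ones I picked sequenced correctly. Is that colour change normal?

Yes, that's completely normal. β-galactosidase keeps cleaving X-gal slowly in the cold, and the insoluble blue product builds up in the colonies. Your whites stayed white and sequenced correctly, so carry on with those clones.

You can use the effect next time: a few hours or a night at 4 °C before picking makes pale blues much easier to tell from true whites.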